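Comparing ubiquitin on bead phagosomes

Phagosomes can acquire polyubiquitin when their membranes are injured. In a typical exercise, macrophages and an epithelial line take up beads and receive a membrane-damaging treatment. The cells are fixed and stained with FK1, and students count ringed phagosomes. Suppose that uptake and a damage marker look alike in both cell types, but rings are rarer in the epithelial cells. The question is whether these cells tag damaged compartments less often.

Begin by establishing that a ring would be visible in each intact cell type. FK1 labels cytosolic polyubiquitin too, and equal uptake or damage says nothing about that background. Using matched, unsaturated images, calculate contrast = (rim mean − adjacent cytosol mean) / cytosol standard deviation. Ask whether the macrophages' excess rim intensity would stand out in epithelial cytosol. Where positive controls clearly differ from undamaged phagosomes, count intact cells.

Where bright cytosol hides the positive control, withhold any claim of reduced recruitment. Gently disrupt both cell types in cold, isotonic buffer containing protease and deubiquitinase inhibitors but no detergent. Remove nuclei with a slow spin, deposit the postnuclear supernatant on coated coverslips by centrifugation, then fix and stain. Count at least 100 membrane-enclosed beads per replicate, taking the threshold from undamaged phagosomes. Macrophage scores and negative controls should be unchanged by handling. If the difference disappears, masking probably caused it.

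This reasoning comes from Legionella vacuoles, which can usually be scored in intact mouse macrophages and U937 cells, although laboratories disagree about U937. Masking is untested for beads and the procedure is not validated, so test both in your own cells.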